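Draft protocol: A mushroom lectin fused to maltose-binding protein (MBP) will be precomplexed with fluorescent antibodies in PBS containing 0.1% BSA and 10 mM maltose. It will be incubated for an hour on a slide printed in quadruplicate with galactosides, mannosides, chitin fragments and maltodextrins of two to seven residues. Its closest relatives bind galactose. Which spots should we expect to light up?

Comments: The draft relies on a dissolved ligand to keep a binding site off a surface that offers better ligands. A concentration that saturates the site in solution may lose that contest. Close packing on the surface and clustering of the protein probably tilt it further, since one contact holds while another lets go.

Here maltose must keep MBP off printed chains that it prefers. Expect galactosides if the lectin follows its relatives, but also possible signals on maltotriose and longer maltodextrins. Because most other tag signals disappear, these could pass for a second specificity.

Even at about 10,000 times its Kd, maltose can leave the tag bound. Maltotriose binds about six times more tightly and clears those signals, although the wash concentration is less well established than the binding step. Please amend as follows.

1. Replace maltose with 10 mM maltotriose and preincubate for 15 minutes.
2. Include 1 mM maltotriose in every wash.
3. Run equimolar, identically detected MBP alone, with and without maltotriose. Its maltodextrin signals should vanish with competitor.
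4. Accept only glycans positive in all four spots and negative in the blocked control.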